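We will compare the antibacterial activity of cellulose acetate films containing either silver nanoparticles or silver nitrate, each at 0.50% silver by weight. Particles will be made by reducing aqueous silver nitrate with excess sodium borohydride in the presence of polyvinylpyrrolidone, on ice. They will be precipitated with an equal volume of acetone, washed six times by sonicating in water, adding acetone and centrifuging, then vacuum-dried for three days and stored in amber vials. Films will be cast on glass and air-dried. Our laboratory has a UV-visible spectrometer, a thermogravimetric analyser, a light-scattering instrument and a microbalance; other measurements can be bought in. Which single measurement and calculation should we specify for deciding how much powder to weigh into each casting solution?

Start with what will be in the amber vial. Besides silver, the powder will contain bound polyvinylpyrrolidone, some water and perhaps sodium borate from the excess borohydride. You need the fraction of that mass which is silver, because any error in it becomes a dosing difference between your films.

The UV-visible peak depends on particle size and aggregation as well as amount, and repeated precipitation may change both. Light scattering reports how quickly particles diffuse, which gives no silver fraction. Nor can you divide the starting silver by the recovered mass, since each wash may lose particles.

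Thermogravimetry is more tempting. Water leaves early, and running in air should burn away the polymer without appreciable char. However, the instrument weighs everything that remains, so borate would be counted as silver.

Would six washes remove it? In water alone, I would expect so. But each wash ends with acetone, which lowers borate solubility and could return some salt to the pellet. The powder may well be clean, although that depends on volumes you have not given, and a residue mass cannot tell you. Any surviving salt would make you underdose the nanoparticle films.

Atomic emission after digestion distinguishes silver from all these companions. Sodium and boron should not interfere appreciably after dilution, and the polymer should not protect the particles from hot nitric acid. Chloride could hide silver by precipitating it, but your recipe supplies none.

Specify total silver by ICP-OES, bought in, on the finished powder after complete, chloride-free nitric acid digestion. The powder mass is 0.0050 times the total dry film mass, divided by the measured silver mass fraction. For example, powder containing 80% silver would require 6.25 mg plus 993.75 mg of cellulose acetate for a one-gram film, matching a film containing 7.87 mg of silver nitrate. Keep the powder desiccated so that its composition holds between analysis and casting. I am confident in this choice, although borate carryover itself is only a risk.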